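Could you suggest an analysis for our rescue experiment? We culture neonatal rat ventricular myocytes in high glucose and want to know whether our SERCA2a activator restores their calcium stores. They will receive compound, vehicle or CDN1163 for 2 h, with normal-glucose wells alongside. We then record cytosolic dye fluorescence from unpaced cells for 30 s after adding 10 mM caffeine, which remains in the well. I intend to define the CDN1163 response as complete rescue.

Let the normal-glucose wells define complete rescue. CDN1163 is a risky benchmark because, in HL-1 cells, it slows calcium clearance as well as raising the peak. A response inflated that way could make real rescue look partial.

First, try your highest CDN1163 dose with a three-minute recording. Half-decay can approach a minute in HL-1 cells, which would outlast your window. I can't say whether rat myocytes behave alike, and this pilot will tell you.

Next, acquire 10 s of baseline and sample every 2 s or faster. Express each rise, ΔF = peak − baseline, as a percentage of the mean rise in same-plate high-glucose vehicle wells. Put the normal-glucose wells on that scale too.

Then time every trace from its peak to baseline + ΔF/2. Sustained caffeine prevents the store from retaining calcium, so this mostly tracks Na⁺/Ca²⁺ exchange, and a clean activator should leave it near vehicle. Treat a doubling as a provisional warning.

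Claim restored loading only at doses where amplitude recovers without marked slowing. CDN1163 can stay as a check that the cells respond.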